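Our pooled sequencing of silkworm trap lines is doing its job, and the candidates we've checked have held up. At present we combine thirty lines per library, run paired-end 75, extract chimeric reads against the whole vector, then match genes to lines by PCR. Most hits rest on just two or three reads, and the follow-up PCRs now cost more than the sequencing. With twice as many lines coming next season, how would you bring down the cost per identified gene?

I'd sequence only the vector junctions and build line identity into the pooling. Two or three reads per hit means nearly all your sequencing goes on something else. Enrichment should give you enough depth to assign lines from the reads and drop most of the PCRs.

- Enrich from the informative end of the vector. For RNA, use nested 5' RACE from inside the reporter's coding sequence, starting with about 1 µg per pool. For genomic DNA, use splinkerette or tagmentation PCR from both vector ends. Try 15 to 20 cycles, then 10 to 15 nested cycles, adding Illumina adapters through primer tails.
- Put each line in several pools. An 8 by 12 grid covers 96 lines in 20 inexpensive libraries, and a junction's row and column identify its line. Add a diagonal set if related lines often share insertions. Pooling equal amounts of tissue also saves extractions.
- Leave 20 to 30 bases of vector between the inner primer and the junction so you can recognise mispriming. For RACE, locate that junction in your existing chimeric reads. Move the inner primer into a linker or IRES only if they show it is retained, since a cryptic acceptor can splice it out even in fluorescent lines. Paired-end 75 will work, though 150 helps with silkworm repeats.
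- Start at around 200,000 read pairs per pool, with unique dual indexes. Share a run with diverse libraries or add 10 to 20% PhiX, since the vector reads all begin alike.

Decode by exact junction rather than gene name, and set your read threshold from the background in pools known to lack that junction. Reserve PCR for ambiguous assignments and lines you plan to study.

Before next season, pilot this on thirty solved lines in a 5 by 6 grid, and compare cost per correctly assigned gene. Keep material from every line so dropouts can be rerun individually.

If strong traps swamp weak ones, barcode each line during RT or adapter ligation and amplify the weak ones separately. If PCR enrichment misses too many, use hybridisation capture with vector probes on your usual libraries, still pooled as a grid.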